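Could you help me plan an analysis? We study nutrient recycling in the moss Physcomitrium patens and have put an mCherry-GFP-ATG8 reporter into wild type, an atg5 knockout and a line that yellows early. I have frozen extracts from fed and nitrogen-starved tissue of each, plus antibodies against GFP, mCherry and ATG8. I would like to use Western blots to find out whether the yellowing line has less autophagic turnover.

Begin by finding out which fragment autophagy produces in your moss. Free GFP is the customary readout, but a tandem tag can stay in one piece after losing ATG8. That can happen in NH4Cl-treated Dictyostelium, where scoring free GFP would hide a defect. I can't assume that moss behaves likewise, so let your controls decide.

1. Calculate the fragment sizes, including linkers, and blot the full 20–100 kDa range. Look for intact reporter around 70 kDa, mCherry-GFP around 54 kDa and GFP around 27 kDa.

2. Probe with all three antibodies. The joined pair should react with anti-GFP and anti-mCherry only.

3. Compare starved wild type with starved atg5 tissue. A fragment qualifies as a product if its share of the lane's GFP signal drops in atg5. If the 54 kDa band qualifies, count it even when nothing appears at 27 kDa.

4. From background-corrected anti-GFP signals, calculate products / (products + intact reporter). Include the pair, free GFP or both, according to step 3.

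5. Compare identically treated lines. A reproducibly lower fraction in your yellowing line supports reduced turnover, though it gives no absolute rate.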